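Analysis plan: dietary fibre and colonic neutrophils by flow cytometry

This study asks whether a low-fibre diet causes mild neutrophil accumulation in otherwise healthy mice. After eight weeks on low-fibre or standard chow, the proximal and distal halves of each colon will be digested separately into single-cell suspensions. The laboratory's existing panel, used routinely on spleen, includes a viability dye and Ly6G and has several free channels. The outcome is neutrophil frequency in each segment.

Neutrophils will be defined by an independent marker after epithelial exclusion. A Ly6G gate suits spleen, but colon digests contain distal colonocytes, which strongly express Ly6G transcript and protein at baseline. Because proximal epithelium expresses little or none, that gate could create a false regional difference, and any dietary effect on epithelium could resemble recruitment.

1. We will add EpCAM, CD45 and intracellular neutrophil elastase to the panel.
2. Among live singlets, we will remove EpCAM-positive events and then count CD45-positive, elastase-positive cells.
3. We will sort a sample from this gate and look for ring-shaped or lobed nuclei.
4. For each mouse and segment, we will report neutrophils as a percentage of recovered CD45-positive cells, noting that dissociation under-recovers neutrophils.

Colons will be divided at a fixed distance from the anus. Events carrying both EpCAM and Ly6G will not be presumed to be doublets.

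Evidence for the epithelial expression comes from limited sequencing and frozen-section work, so its brightness after digestion needs checking. We will pilot healthy proximal, healthy distal and inflamed samples, expecting very few neutrophils in either healthy segment.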